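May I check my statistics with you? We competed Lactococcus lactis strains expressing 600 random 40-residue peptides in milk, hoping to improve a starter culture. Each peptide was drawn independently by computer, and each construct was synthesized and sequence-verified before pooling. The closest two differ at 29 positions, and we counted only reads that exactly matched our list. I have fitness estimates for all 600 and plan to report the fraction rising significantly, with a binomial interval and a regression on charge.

Random libraries can contain near-identical descendants of one founder, which pass read thresholds and turn up in all replicates. Such a family can occupy a fifth of a dataset, and then you must group sequences by similarity and do the statistics on families. Your closest pair, however, differs at 29 of 40 positions, and exact matching prevents new mutants from becoming extra entries. Every peptide is already its own family. Proceed as planned: divide the significant risers by 600, calculate the binomial interval with n = 600, and regress using one observation per peptide.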